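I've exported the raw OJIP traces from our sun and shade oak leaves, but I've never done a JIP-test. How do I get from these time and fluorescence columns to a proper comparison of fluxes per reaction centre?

You need just five fluorescence values from each trace, so a spreadsheet will do.

1. Check that the leaves were dark adapted, usually for 30 minutes, and measured on the same surface with the same pulse, typically 3,000 to 3,500 µmol photons/m²/s for one second. The fluxes depend on pulse intensity.

2. Plot each trace against log time. Expect J near 2 ms, I near 30 ms and a peak around 200 to 500 ms. Discard flat, jagged or clipped traces.

3. Extract Fo at 50 µs, F100 at 100 µs, F300 at 300 µs, FJ at 2 ms and the maximum, Fm. Check your time units first.

4. Calculate Fv/Fm = (Fm − Fo)/Fm, VJ = (FJ − Fo)/(Fm − Fo) and the initial slope, Mo = 4 × (F300 − Fo)/(Fm − Fo). The 4 converts the 0.25 ms interval to a rate per millisecond.

5. Calculate trapping as TR/RC = Mo/VJ, absorption as ABS/RC = (TR/RC)/(Fv/Fm), electron transport as ET/RC = (TR/RC) × (1 − VJ) and dissipation as DI/RC = ABS/RC − TR/RC.

6. Energy sharing between PSII units (connectivity) lowers Mo and can vary with growth light, creating or reversing differences. Calculate W = (F100 − Fo)/(FJ − Fo), WE = 1 − [(FJ − F300)/(FJ − Fo)]^(1/5) and C = (WE − W)/[VJ × W × (1 − WE)]. Multiply each trace's fluxes by its own 1 + C, inspecting traces with negative or extreme C. The correction is debated, so test and report both versions.

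7. Average the sun and shade leaves separately within each tree, since trees are your replicates. Use a paired t-test if each tree supplied both types, or Welch's test otherwise, and report differences with 95% confidence intervals. A mixed model is better if you have several dates or sites.

To test your spreadsheet, enter Fo = 500, F100 = 580, F300 = 900, FJ = 1,500 and Fm = 2,500. You should get C = 0.47 and, before correction, 2.0 for absorption, 1.6 for trapping, 0.8 for electron transport and 0.4 for dissipation. Your instrument's software may differ slightly if it defines Fo differently.

Shade leaves often have larger antennae, but ABS/RC is only an apparent antenna size, also affected by leaf thickness, chlorophyll content and inactive centres. Report Fv/Fm and VJ alongside it. If the sun leaves read below about 0.78 for Fv/Fm, remeasure some before dawn to check for lingering photoinhibition.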